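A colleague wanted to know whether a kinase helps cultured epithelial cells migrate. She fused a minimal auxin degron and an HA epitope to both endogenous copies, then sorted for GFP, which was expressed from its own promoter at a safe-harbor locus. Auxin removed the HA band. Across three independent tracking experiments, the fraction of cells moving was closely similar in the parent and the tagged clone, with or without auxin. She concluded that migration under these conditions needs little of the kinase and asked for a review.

Her reading is sound. A flat response can mislead when a fluorescent protein fused to the target has already impaired it, so that vehicle-treated cells behave like a knockdown and depletion has little left to take away. Her GFP, however, is a separate protein. The kinase carries only a minimal degron and a short epitope, and the tagged clone moves like its parent in the same assay. She should keep the line, calculate the depletion effect as 1 − auxin/vehicle for each replicate, and report the mean with its uncertainty.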